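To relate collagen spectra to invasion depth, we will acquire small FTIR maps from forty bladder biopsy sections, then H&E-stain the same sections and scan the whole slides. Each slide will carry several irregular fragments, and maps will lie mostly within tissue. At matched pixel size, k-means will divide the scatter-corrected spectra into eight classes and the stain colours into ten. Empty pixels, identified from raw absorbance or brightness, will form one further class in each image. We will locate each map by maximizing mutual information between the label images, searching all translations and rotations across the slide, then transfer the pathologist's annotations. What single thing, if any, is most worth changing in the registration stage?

Mutual information tells me how well one image's labels predict the other's, regardless of what those labels mean. I need to know whether a wrong position could predict the spectral classes as well as the true one.

Having eight classes against ten is harmless, since the score needs no one-to-one pairing. Pixel sizes are matched, scatter correction limits classes driven by optical artefacts, and an exhaustive search cannot get trapped in a local optimum. Staining may distort the tissue slightly, but using the same section should keep a rigid fit reasonable over a small map.

The empty class needs more thought. A map placed wholly on blank slide scores zero, because the stain label is constant. At a fragment edge, though, blank slide becomes an informative label. If a map contains urothelium beside stroma, a placement putting the urothelium on blank slide and the stroma on tissue gets full credit for that physically impossible match. Giving empty pixels their own class does not tell the score that empty must pair with empty.

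Could such a placement win? At the true position, spectral and colour classes will agree only loosely, whereas tissue against background is a very clean division. Several irregular fragments, searched at every rotation, offer a great many outlines that could fit a small map's internal boundary. My maps lie mostly within tissue, so they have little real outline to anchor them. I cannot say how often a false match would win, but each could transfer annotations from the wrong depth or even the wrong fragment.

False matches at tissue edges are the risk most worth removing. I'll use the existing empty-pixel masks to reject placements where more than a small fraction of FTIR tissue falls on empty H&E pixels, allowing for minor staining losses, and maximize mutual information among those that remain.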